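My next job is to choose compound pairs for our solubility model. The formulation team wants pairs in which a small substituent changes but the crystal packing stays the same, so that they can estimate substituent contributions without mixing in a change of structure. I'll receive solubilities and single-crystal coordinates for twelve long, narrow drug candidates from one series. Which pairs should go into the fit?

The fitted contributions will depend on my getting isostructurality right. I'm tempted to filter on a software score, but that could admit the very pairs they want excluded. XPac can return 3-D similarity for alternate molecules only. With shapes this anisotropic, Mercury's default 15 could agree inside a double layer and conceal different stacking.

So I need both programs, plus time for viewing. I'll put the corresponding core atoms through XPac at its defaults and hunt for gaps in each match. Then I'll build 20-molecule Mercury overlays, allowing molecular differences, with limits of 20% on distances and 20° on angles. Any cluster stuck within a double layer gets rerun at 30.

I know this is workable for chalcones, but I can't take those sizes as sufficient for our scaffold. A low count won't settle things either, so I'll view near misses and retry with slightly relaxed tolerances.

Pairs sharing just a layer or subset stay out. I'll send the team those with a gap-free 3-D XPac match and a complete overlay that visibly holds beyond a double layer.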